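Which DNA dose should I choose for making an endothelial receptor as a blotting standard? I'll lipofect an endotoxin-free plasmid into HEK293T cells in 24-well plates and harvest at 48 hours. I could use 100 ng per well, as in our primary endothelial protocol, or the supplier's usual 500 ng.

Most people would worry about endotoxin at the higher dose, but your preparation takes care of that.

The remaining question is whether the cells will react to the handling itself, as some astrocytes do when removing serum inflates their calcium signals. Primary endothelial cells probably sense plasmid DNA and suppress it, and they do best with little DNA plus a day of the TBK1/IKKε inhibitor MRT67307.

That limitation needs a host that mounts the defence. Your receptor is endothelial, but your host is HEK293T, which has little functional cGAS–STING sensing and is routinely used because it expresses plasmids so well. Take the usual 500 ng, follow the supplier's instructions without inhibitor, and harvest as planned.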